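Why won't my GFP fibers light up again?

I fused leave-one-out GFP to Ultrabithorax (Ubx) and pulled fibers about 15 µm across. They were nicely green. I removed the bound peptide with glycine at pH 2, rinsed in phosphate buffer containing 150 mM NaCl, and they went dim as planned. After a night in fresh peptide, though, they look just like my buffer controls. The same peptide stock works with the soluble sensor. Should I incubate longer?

Change the salt first. You need 1.0–1.25 M NaCl while the protein is stripped and while it refolds.

Acid with little salt sounds ideal, since charge repulsion should push the peptide out. However, the empty pocket is rimmed with negative residues, and Ubx is positive. As the pH rises, they probably bind each other and shut out new peptide. GFP's small net charge conceals this patch. Concentrated salt screens the attraction, but 0.5 M is insufficient, and 1.5 M leaves so much background that it masks the response.

Start with new fibers, ideally 10% fusion and 90% plain Ubx to limit fluorescent oligomers. Stay at 10–20 µm, since thicker fibers seem to retain peptide. Make four baths, all with 50 mM Tris and 50 mM NaH2PO4, and allow 10 minutes in each.

1. Strip at pH 2.0 in 1.25 M NaCl, 0.1% SDS and 100 mM 2-mercaptoethanol.
2. Move to pH 8.75 with 0.3 M NaCl. This one bath is intentionally lower in salt.
3. Move to pH 7.5 with 1.25 M NaCl, 0.1% CHAPS, 10 mM 2-mercaptoethanol and 10 mM imidazole. CHAPS helps clear the SDS.
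4. Repeat bath 3 with 20 mM imidazole.

The detergents help a little, but cannot replace the salt.

Next, incubate overnight at 25°C in 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0, giving half the fibers 120 µM peptide and half none. Normalize green signal to diameter and blue dityrosine fluorescence, then to untreated fibers.

If both halves are dark, try more salt. If both are bright, reduce salt, thickness or fusion content. To tune your construct, cover 0.5–1.5 M in 0.25 M steps and take the best ratio between halves.

The blocking explanation is an inference, and support extends to only one cycle with abundant peptide, so check reuse and detection limits yourself.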